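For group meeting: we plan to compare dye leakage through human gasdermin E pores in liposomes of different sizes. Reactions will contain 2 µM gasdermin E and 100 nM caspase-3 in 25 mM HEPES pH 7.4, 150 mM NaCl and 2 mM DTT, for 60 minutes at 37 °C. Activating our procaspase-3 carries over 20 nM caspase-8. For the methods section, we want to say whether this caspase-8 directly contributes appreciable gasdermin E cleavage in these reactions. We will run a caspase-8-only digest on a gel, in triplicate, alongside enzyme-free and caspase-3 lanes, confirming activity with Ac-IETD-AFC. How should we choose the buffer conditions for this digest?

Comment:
Our methods sentence concerns what 20 nM caspase-8 does during the leakage reaction, so any departure from that buffer needs a reason. The strongest candidate is that caspase-8 must be dimeric to work, and at low concentration in ordinary salt some of it may dissociate. Molar sodium citrate would favour the active dimer and could raise activity considerably. But any dissociation in HEPES and NaCl also happens in our real reactions. Cleavage in citrate would show what the enzyme can do when helped, and could overstate its contribution to our experiment.

Could the plain buffer give us a blank lane for a trivial reason? A pH of 7.4 suits caspases, and 2 mM DTT should keep the catalytic cysteine reduced for an hour. The planned Ac-IETD-AFC measurement will expose a dead stock, while the caspase-3 lane shows that our gasdermin E is cleavable. There is no need to borrow CHAPS or sucrose from a standard caspase recipe to make a negative interpretable.

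The digest also lacks liposomes, which would matter if membranes concentrated the protease or exposed the cleavage site. However, the gasdermin E linker is already accessible in solution, and nothing described here provides a platform for clustering caspase-8. As for sensitivity, 2 µM gasdermin E is roughly a microgram in ten microlitres, enough for a stained gel to reveal a modest cleaved fraction. A trace might escape us, but we are only claiming no appreciable contribution beside a fivefold higher concentration of caspase-3, whose preferred motif the linker carries.

We will run the digest in exactly the reaction buffer, 25 mM HEPES pH 7.4, 150 mM NaCl and 2 mM DTT, with 20 nM caspase-8 and 2 µM gasdermin E for 60 minutes at 37 °C, using that buffer for the peptide assay too. We expect little or no cleavage, and are confident that the lanes already planned will support the methods statement whichever way they come out.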